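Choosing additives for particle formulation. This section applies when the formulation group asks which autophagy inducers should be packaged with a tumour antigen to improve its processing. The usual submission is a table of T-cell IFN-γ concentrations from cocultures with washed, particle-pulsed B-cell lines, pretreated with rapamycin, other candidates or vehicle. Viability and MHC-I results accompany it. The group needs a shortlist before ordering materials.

1. Require matched, subsaturating minimal-peptide controls before ranking. Expect rapamycin to lower IFN-γ, because it can suppress even processing-independent responses despite washing and normal viability, uptake and MHC-I.
2. Score candidates as ln(drug/vehicle response for particles) − ln(drug/vehicle response for peptide), because raw IFN-γ mixes processing with general suppression.
3. Shortlist only reliably positive scores that labelled-particle uptake cannot explain, since ingesting more also raises responses. Report any net decrease alongside.
4. Retest in dendritic cells before ordering, because the sparse B-cell evidence may not predict vaccination.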